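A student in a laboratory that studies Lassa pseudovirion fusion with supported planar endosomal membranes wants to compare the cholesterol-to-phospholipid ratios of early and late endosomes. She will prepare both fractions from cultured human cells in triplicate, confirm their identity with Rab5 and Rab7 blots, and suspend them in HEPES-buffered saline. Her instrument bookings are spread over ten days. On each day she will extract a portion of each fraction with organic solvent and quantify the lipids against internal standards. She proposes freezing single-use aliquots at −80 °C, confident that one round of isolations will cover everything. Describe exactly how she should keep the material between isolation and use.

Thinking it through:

The quantity she wants is a ratio of lipid amounts, measured after dissolving the membranes in solvent. Freezing without cryoprotectant can rupture endosomes, mix their membranes and damage proteins. That would matter for a fusion experiment, but her measurement needs only the cholesterol and phospholipid molecules to remain in the tube.

Could storage change those molecules? Endosomes contain lipases, and cholesterol and unsaturated chains can oxidise, but both processes should be negligible over ten days at −80 °C. Enzymes would have their chance mainly during a slow, warm thaw, which is easy to avoid. HEPES also holds its pH reasonably well on freezing, so I see little risk of hydrolysis from the buffer.

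That leaves the question of whether the extracted portion represents the original fraction. Thawed membranes may aggregate, and pelleting or subsampling them could lose material unevenly. Extracting an entire single-use aliquot removes that problem. Fraction purity affects the comparison, but it is fixed at isolation and will not change in the freezer.

I am confident that her plan is sound and that one round of triplicate isolations will do, given enough yield. She should keep the fresh fractions on ice, mix them gently and divide them that day into single-use portions in tightly capped, solvent-compatible tubes, still in HEPES-buffered saline. She should snap-freeze these and hold them at −80 °C, with no cryoprotectant needed. On each booking day, she should thaw matched early and late aliquots on ice, promptly add internal standards and solvent, and extract the whole contents.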